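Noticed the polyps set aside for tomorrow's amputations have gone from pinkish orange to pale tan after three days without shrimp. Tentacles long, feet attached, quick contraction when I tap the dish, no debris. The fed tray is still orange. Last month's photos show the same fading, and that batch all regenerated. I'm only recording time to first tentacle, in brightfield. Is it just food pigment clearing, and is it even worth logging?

Yes, that's almost certainly food pigment clearing. The orange comes from shrimp carotenoids and fades over a few days without feeding. Long tentacles, attached feet and quick contractions tell me the polyps are healthy, and last month's batch faded the same way and regenerated. It won't affect spotting first tentacles in brightfield.

It's worth one line: "Three days unfed, pale tan, normal behavior." The useful part is the last feeding date, which I'll keep at the same interval before cutting in every batch, since nutrition can affect regeneration. I'll go ahead tomorrow.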